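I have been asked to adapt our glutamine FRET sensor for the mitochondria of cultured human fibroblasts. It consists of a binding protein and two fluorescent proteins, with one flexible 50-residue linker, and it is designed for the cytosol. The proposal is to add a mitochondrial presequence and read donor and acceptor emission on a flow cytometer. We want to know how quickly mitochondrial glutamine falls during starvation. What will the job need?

The routine approach would be to add the presequence and gate on fluorescent cells, but the cytometer cannot tell me where in a cell the light comes from. A sensor left in the cytosol could give a convincing starvation curve.

I have a reason to check. The NADPH sensor NTRC–roGFP2, with a flexible 45-residue linker, stays in the cytosol of HeLa cells despite carrying a presequence, while its 30-residue version reaches mitochondria. Failed import is the likely cause, although linker sequence could matter instead of length. Mine is a different protein, so I cannot assume it will behave that way.

I will make versions with 50, 40 and 30 linker residues, keeping the vector and presequence identical, and image each against a mitochondrial dye. If targeting is poor, I will try shortening before I change the linker's composition or the presequence. Since FRET depends on geometry, I will also check that a shortened version still responds to glutamine.

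Only a version that both responds and localizes to mitochondria will go on the cytometer.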